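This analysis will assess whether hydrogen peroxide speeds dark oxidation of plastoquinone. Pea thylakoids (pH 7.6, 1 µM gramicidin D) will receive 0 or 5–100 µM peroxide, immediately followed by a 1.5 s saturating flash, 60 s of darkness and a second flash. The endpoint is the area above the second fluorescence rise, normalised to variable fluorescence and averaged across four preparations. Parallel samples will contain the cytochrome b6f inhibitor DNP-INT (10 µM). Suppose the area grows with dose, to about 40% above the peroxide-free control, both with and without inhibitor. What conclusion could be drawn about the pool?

I read the area as the number of electrons photosystem II can deliver before its acceptors fill. The first flash reduces the pool, so a larger area a minute later should mean that more plastoquinol was reoxidised in darkness.

Could peroxide instead be opening a drain downstream, by oxidising plastocyanin or other carriers beyond cytochrome b6f? That would enlarge the area, but DNP-INT should substantially weaken the effect. Even allowing for incomplete inhibition, a similar increase with and without it argues against that route.

I also wonder whether peroxide damages photosystem II, slowing the rise or lowering the variable fluorescence used for normalisation. To produce the whole increase through the denominator, variable fluorescence would have to fall by nearly 30% with the raw area unchanged. Substantial damage to the water-oxidising complex generally needs much higher concentrations, longer exposure or depleted preparations, so I think it unlikely after one minute at 5–100 µM. The recorded minimum and maximum fluorescence would readily expose a loss that large. Gramicidin also keeps changes in energy-dependent quenching out of the comparison.

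I would conclude that added peroxide promotes dark oxidation of the plastoquinone pool in a dose-dependent way, by a route that does not require cytochrome b6f turnover. At the top of the response, roughly 40% more oxidised acceptor is available after 60 seconds than in the control. That single time point does not give a 40% increase in rate constant, or establish that peroxide reacts directly with plastoquinol.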